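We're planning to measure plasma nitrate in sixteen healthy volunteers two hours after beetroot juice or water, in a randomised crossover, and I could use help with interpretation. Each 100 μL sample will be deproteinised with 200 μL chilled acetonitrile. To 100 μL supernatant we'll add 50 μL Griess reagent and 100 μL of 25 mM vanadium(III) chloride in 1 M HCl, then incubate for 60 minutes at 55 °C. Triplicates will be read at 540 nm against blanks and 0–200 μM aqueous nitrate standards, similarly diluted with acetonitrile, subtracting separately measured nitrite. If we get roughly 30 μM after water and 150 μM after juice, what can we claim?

The obvious reading is that beetroot juice raises plasma nitrate about fivefold, by roughly 120 μM, at two hours. Both values are physiologically sensible. Resting nitrate is usually a few tens of micromolar, and a nitrate-rich drink can readily take it to 150 μM or more, with a peak at around one to three hours.

The main thing that could undo this is a difference in how plasma and aqueous standards behave, since residual plasma constituents can reduce colour yield during vanadium reduction and the Griess reaction. However, you remove most of the protein, match the acetonitrile in the standards, and heat for long enough to give substantial conversion. Any remaining proportional loss would apply to both visits from the same person. It could shift the absolute concentrations modestly, but could not create a fivefold difference.

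Sensitivity is also adequate. Your overall dilution is 7.5-fold, giving about 4 and 20 μM in the final reaction, both comfortably measurable, and both plasma values lie within your standards. Nitrite is normally below 1 μM, so error in subtracting it is negligible. Beetroot pigment does absorb near 540 nm, but far too little reaches plasma to mimic this rise. Ordinary dietary variation is small by comparison, and randomising the order balances it between treatments.

Report the mean within-person difference with its 95% confidence interval, using the sixteen volunteers as the replicates and averaging each set of triplicates. The claim concerns circulating nitrate at this time point, as nitric oxide production and vascular effects are separate measurements.

The straightforward reading holds: in healthy volunteers, this dose of beetroot juice raised plasma nitrate at two hours to about 150 μM, compared with about 30 μM after water.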